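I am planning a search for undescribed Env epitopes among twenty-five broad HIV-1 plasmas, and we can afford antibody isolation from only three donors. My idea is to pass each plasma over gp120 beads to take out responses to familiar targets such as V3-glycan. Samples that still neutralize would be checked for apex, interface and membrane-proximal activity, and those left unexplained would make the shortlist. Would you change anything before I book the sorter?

Yes, add a direct N332 test for all twenty-five. Monomeric gp120 hardly dents the titer of certain N332-dependent broad plasmas, even with a clean ELISA afterward. Your scheme would shortlist them as novel, and you could spend a sort rediscovering a familiar site.

Run single and double N332-supersite glycan knockouts next to their unmodified parents, across subtypes if you can. Treat a plasma as dependent on those glycans when its ID50 falls by over 2-fold in four or more backgrounds. Do your other three site tests concurrently.

Experience with the beads varies from lab to lab, so find out how yours perform. Pick a poorly depleted plasma and a virus pair showing that fall, then assay its gp120-treated and control-treated portions together on both viruses. If the gap still exceeds 2-fold after gp120 treatment, N332-dependent activity slipped through. If the parental titer drops and the gap closes, the leftover activity against that virus needs mapping elsewhere.

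Choose your three donors from those whose breadth remains unexplained after the knockouts and the other site tests.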